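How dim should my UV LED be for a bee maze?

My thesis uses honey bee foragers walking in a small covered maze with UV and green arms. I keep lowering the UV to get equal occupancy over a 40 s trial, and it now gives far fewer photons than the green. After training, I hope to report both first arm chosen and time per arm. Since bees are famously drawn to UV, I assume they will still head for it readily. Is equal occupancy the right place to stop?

Best answer: It is right only for time scored over those 40 s. For first choice, you have probably gone too far, and something like two bees in three may head for green.

Occupancy is roughly entry probability times length of stay. Bees seldom leave UV once inside, so the way you even out the totals is by making it faint enough that fewer enter. Its reputation tells you little about which arm wins at that brightness, and neither does a quick approach to UV alone.

I would do the following.

1. Pick one primary outcome and lock the duration. This matters most. At your present setting, shorter trials should lean green and longer ones UV.
2. Light one arm at a time and count the proportion of entrants that leave. Unequal proportions suggest your two outcomes will conflict.
3. Pair the lights at several ratios. Record the share choosing UV first and (U − G)/(U + G), where U and G are seconds in each arm.
4. Fit each against log ratio. Read off 0.5 if first choice is primary, or zero if time is.
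5. Set a tolerance, test new bees, and require the primary outcome's confidence interval to sit within it.
6. Inspect first choices separately, and graph the share of bees in each arm per second. Green rising first and UV passing it later means two biases are cancelling.
7. If the outcomes disagree, stop hunting for a perfect ratio. Switch pairs, with blue and green a good candidate, or replace 50:50 with your controls' measured choices and curves.
8. Expose controls to the lights just as often and as long as trained bees, since exposure itself can weaken preference.

The evidence is narrow, covering confined, dark-adapted foragers, and may not extend to rewarded, flying bees. The mechanism is unproven and a first-choice match is untried, so rely on your own confirmation run.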